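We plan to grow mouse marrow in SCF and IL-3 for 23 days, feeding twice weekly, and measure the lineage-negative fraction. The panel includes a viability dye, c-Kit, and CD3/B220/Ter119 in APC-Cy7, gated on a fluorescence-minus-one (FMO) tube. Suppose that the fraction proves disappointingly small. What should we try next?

Dead cells are the usual suspects, but the viability dye lets us exclude them. Consider instead that the control leaves out entire reagents, when only their specificity is in question. Such a comparison credits the specific feature with whatever the rest of the reagent does. In fly larvae, the driver used to express a transgene in muscle itself alters synaptic responses, for unknown reasons, so comparison with wild type wrongly blames the transgene.

Here, any antibody that merely sticks is read as marker recognition. Mast cells tend to dominate these cultures by this age, and they bind antibodies nonspecifically. Their broad, dim signal crosses the FMO boundary, so lineage-negative cells are counted as lymphoid or erythroid.

Change the control before changing the culture. Prepare the complete panel with each lineage antibody replaced by a control matched for isotype, fluorochrome and concentration. To suppress the binding, preincubate all tubes with heparin alongside Fc block, using the lowest dose that brings isotype staining near the FMO without dimming true positives in fresh marrow. Then redraw the boundary above the dim population in the isotype tube, and recount.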